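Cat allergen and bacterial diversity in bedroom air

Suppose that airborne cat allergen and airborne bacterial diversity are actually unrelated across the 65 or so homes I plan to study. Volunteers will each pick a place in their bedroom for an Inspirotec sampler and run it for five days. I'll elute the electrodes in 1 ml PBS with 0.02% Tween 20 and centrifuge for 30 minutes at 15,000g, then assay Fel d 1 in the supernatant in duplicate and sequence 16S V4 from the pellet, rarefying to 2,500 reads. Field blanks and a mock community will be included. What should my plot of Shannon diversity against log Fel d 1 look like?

Home allergen assays and microbial surveys grew up largely around settled dust, which provides plenty of material and readily extracted allergen. Your extraction should transfer well, since soluble Fel d 1 stays in the supernatant while bacteria pellet. Air yields less material, however, so poorly loaded samplers could give both low allergen and a diversity value shaped by reagent contaminants. That would require many samples to resemble your blanks. Five days of collection makes this less likely, and the blanks will let you see it.

I also considered placement. A sampler near the floor might catch more coarse, resuspended dust, raising both allergen and diversity. To create a convincing slope, though, height would have to explain a substantial share of both measurements. Fel d 1 varies by orders of magnitude between homes, mainly with cat ownership, whereas placement probably shifts it by roughly a few-fold. Shannon diversity depends on relative abundances, so collecting more of the same material changes it little. Placement should mostly add scatter.

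You should therefore see a roughly horizontal cloud, with similar Shannon values at low and high log Fel d 1 and a fitted slope near zero. Homes with and without cats may form two groups along the allergen axis, with nondetects stacked at the left, but they should sit at about the same height. With 65 homes, chance correlations will fall within roughly ±0.25 about 95% of the time.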